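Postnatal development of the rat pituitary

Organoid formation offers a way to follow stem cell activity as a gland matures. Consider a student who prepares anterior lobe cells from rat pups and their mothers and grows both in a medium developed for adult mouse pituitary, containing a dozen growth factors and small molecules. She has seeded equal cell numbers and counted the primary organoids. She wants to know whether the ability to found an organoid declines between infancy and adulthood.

These counts could understate a decline. In mice, factor-rich adult medium suppresses neonatal organoid formation, making the ages look alike. The student should divide each new preparation between complete medium and supplemented serum-free base containing only RSPO1, EGF, the p38 inhibitor SB202190 and cholera toxin at her existing doses. She should then compare ages within each medium. If the simpler recipe lifts pup yield without lowering adult yield, it provides her main comparison. Its support is limited and comes from mice, so if rats respond differently, she should omit factors individually and test the necessary ones together at both ages.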